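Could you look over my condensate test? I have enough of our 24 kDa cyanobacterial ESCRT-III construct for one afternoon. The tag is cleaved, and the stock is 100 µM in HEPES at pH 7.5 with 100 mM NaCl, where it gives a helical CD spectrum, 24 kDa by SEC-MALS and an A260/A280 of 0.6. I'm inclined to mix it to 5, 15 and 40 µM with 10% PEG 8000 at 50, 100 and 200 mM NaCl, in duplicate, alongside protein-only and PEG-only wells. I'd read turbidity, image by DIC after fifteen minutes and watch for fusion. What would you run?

The main worry with a bacterial ESCRT-III protein is that it readily forms rings and rods, which PEG could bundle into turbid material that passes for condensates. Your SEC-MALS mass matches a monomer, however, so you do not appear to be starting with those assemblies. The helical CD spectrum argues against a grossly misfolded preparation, the absorbance ratio gives little reason to suspect nucleic acid is driving anything, and cleavage removes the tag as an explanation. Polymers could still form once PEG is added, but that would be a result of the test, and your imaging should help distinguish irregular clumps from liquid drops.

The mixing is feasible even at the tightest corner. At 40 µM, the stock supplies 40% of the volume and 40 mM NaCl, so you can still reach 50 mM, with room for a concentrated PEG stock. Your eightfold protein range and three salt levels give a fair chance of crossing a phase boundary, and duplicates are enough for a first look. PEG-only wells account for background scattering and debris, while protein-only wells show whether crowding is required.

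Turbidity alone could mislead, and so could round particles that are really gels. Watching for fusion addresses both, because two drops merging and relaxing into one sphere is good evidence of liquid behaviour. Failure to see fusion would be less decisive, since drops may be sparse, stuck to the glass or already stiffening. A positive result would apply to this construct under crowding and would leave its behaviour in cells open. I can't predict whether it will condense, but fluorescent labelling or a wider buffer screen would use scarce protein before you know there is anything to characterise.

I would run exactly the grid and controls you describe, with turbidity, DIC at fifteen minutes and the remaining microscope time spent watching for fusion.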